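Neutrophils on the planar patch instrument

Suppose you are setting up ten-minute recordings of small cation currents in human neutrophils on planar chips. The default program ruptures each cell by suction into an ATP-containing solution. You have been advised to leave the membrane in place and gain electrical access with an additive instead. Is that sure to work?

Rupture brings on an anion current within minutes, even in slightly hypertonic solution, and gluconate carries it with about one-sixth of chloride's permeability. Yes, perforated recording keeps it essentially absent in unswollen cells.

1. Add amphotericin internally and disable the rupture pulse, because break-in defeats the protection.
2. Avoid hypotonic baths, because swelling activates the current.
3. Record unstimulated controls, because NADPH oxidase often adds its own current.
4. When dialysis is unavoidable, limit the anion current with gluconate solutions (154 mM internal ionic strength) and 100 µM bath NPPB, a combination supported by experience rather than controlled testing. Confirm that your signal survives NPPB, then keep it in every well.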